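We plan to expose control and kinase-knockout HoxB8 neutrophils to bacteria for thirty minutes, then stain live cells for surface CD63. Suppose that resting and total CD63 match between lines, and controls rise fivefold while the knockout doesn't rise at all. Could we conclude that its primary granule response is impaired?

You are letting one marker speak for one compartment, and markers often report sources that nobody intended. A mouse gene-deletion tool meant for kidney also acts in the spine, possibly causing deformities that get blamed on the kidney.

CD63 likewise rides on vesicles besides primary granules. That is probably why, with some pathways disrupted, half the signal survives a complete block of myeloperoxidase release, and rankings need released cargo. Kinase loss can also lower resting CD63, so each line needs its own baseline.

But extra vesicles can only add signal and hide a defect. You would have no rise left to misattribute, your baselines would match, and you aren't ranking anything. So yes, stain as planned, and report that result as an impaired response.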